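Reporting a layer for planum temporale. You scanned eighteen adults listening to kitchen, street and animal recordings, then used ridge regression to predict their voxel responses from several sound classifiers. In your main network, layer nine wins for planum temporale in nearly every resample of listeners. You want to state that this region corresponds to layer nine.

That statement would overstate your certainty, because resampling listeners cannot expose dependence on the metric. Regression can discard features the brain lacks. Representational similarity analysis, which compares unweighted stimulus dissimilarities, penalizes them and may reliably prefer another layer. Assign layers both ways. Across network-region pairs, correlate relative depths between metrics, then between listener halves within each metric. If halves agree far better than metrics do, extra listeners are unlikely to help. Name layer nine outright only if both choose it. Otherwise label assignments by metric and claim what both support, perhaps only regional ordering.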